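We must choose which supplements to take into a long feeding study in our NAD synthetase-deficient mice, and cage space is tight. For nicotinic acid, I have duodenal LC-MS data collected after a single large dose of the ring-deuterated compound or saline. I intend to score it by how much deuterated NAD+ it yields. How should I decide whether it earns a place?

That score could eliminate a working supplement. Once nicotinic acid acquires a ribose, BST1 can trade its deuterated ring for ordinary nicotinamide, bypassing the synthetase and yielding unlabeled NAD+.

Sum all NAD+ isotopologues in pmol/mg, then subtract the saline mean from the dosed mean. Repeat for M+0. Shortlist nicotinic acid if the confidence interval for the total gain lies above zero, even when all of that gain is M+0. Labeling only helps identify the route.

Before committing cages, repeat the measurement at your feeding dose, where this bypass is unproven.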